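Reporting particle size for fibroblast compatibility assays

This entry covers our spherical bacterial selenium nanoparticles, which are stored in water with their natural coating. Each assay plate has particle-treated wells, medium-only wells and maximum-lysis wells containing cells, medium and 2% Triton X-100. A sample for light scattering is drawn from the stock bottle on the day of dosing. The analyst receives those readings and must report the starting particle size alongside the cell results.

The Triton goes only into lysis wells, which contain no particles. It would matter if it touched the selenium, because this mild detergent can cause more aggregation than boiling SDS while removing less of the natural cap. That behavior is not consistent across laboratories, so anyone adding a detergent wash should check cap composition and aggregation separately against untreated material. Our stock has no such exposure, and routine sizing applies.

1. Confirm that the sample and the dosing stock share a batch number, so that the size describes what the cells received.
2. Use three readings taken in water at a fixed temperature, because the calculation depends on temperature and viscosity.
3. Review polydispersity as usual. If it is high, examine several electron microscopy fields, since an average diameter is then unreliable.
4. Report mean hydrodynamic diameter, standard deviation and polydispersity. Label them as stock values, because size can change in culture medium.
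5. Use the Triton wells as the normal maximum-lysis control. They call for no extra cap assays, since the detergent there never meets a particle.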